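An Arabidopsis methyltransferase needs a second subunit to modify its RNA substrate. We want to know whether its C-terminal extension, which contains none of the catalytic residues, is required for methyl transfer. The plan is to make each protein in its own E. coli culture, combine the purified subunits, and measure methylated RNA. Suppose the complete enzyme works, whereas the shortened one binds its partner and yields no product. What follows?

At fixed substrate concentration, write the background-corrected rate as v = E × f × k. Here E is total enzyme, f is the fraction in working complexes, and k is the rate per working complex.

A zero can come from either f or k. The complete enzyme says nothing certain about the truncation's f, because deletion can alter folding or survival. Binding cannot supply f either, since bound enzyme need not work. We must therefore change the preparation while keeping the sequence fixed.

Co-express the truncation with its partner and purify them together. Assay this beside the mixed preparation, matching strain, induction, E and partner excess, with a co-expressed, catalytically dead mutant to control for contamination. Activity unique to co-expression shows that k is not zero.

Is this sure to recover activity? It does for the tailless ExoS catalytic domain made with 14-3-3β in E. coli, which binds but is inactive after mixing. For this plant enzyme, recovery is only a possibility to test. Run the comparison before declaring the extension essential.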